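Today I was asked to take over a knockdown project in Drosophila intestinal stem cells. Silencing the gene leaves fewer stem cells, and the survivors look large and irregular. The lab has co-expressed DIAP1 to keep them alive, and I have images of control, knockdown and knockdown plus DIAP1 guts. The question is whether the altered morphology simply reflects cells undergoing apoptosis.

My instinct is to call anything that remains under DIAP1 independent of apoptosis. But DIAP1 can itself enlarge these cells, and convolution rises with size in every genotype. It could create both features I am trying to explain, so the missing genotype is my priority.

1. I will image four age-matched groups: control, DIAP1 alone, knockdown alone and both together. Reduced stem cell loss will confirm that DIAP1 works.

2. For each cell, I will record its gut, area, aspect ratio (major/minor axis) and form factor (4π × area/perimeter²). Elongation also lowers form factor, so I must read the last two together.

3. I will examine area distributions before shape. If DIAP1 alone enlarges cells, the combination must exceed that baseline to support an apoptosis-independent size effect. Equal enlargement leaves the question open.

4. I will plot form factor against area and calculate Spearman correlations by genotype. The knockdown may strengthen the relationship, so subtracting the DIAP1-only mean is unreliable.

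5. If shape tracks size, I will choose an area window shared by all groups, verify that sizes inside it are similar, and report cell counts, since large control cells may be scarce. Matching is unnecessary if the distributions already agree.

6. Using Mann–Whitney tests on gut medians within that window, I will compare the combination with DIAP1 alone for persistence and with knockdown alone for rescue. I could also fit `form_factor ~ knockdown * DIAP1 * log(area) + (1|gut)` and take contrasts at shared areas.

7. I will vary the cutoffs and also show unadjusted results, because enlargement may be part of the real phenotype.

If matched knockdown cells are equally misshapen with and without DIAP1, and more so than DIAP1-only cells, apoptosis is probably not the main cause. Other kinds of death remain possible. Evidence for DIAP1's size effect is thin and its mechanism unclear, so my own controls must establish how large it is.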